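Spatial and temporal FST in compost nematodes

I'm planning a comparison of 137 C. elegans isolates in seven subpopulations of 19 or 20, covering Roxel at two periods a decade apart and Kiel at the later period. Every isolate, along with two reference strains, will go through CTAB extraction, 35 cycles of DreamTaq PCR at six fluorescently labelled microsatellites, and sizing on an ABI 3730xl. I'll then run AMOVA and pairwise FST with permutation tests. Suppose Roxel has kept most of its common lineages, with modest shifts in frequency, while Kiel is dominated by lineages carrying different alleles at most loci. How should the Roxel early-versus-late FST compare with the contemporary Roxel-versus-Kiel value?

Let's follow a worm to its allele call and see whether anything could reverse the pattern we've supposed. CTAB extraction also brings along DNA from the bacterial food, but our locus-specific primers should ignore that. Residual detergent or alcohol can inhibit PCR, which mostly gives us missing peaks. DreamTaq stutters on repeats and adds a terminal adenine, while the fluorescent labels and capillary conditions shift apparent fragment sizes.

The first risk, then, is that we mistake a sizing shift for a new allele. If we ran early and late Roxel separately and binned them differently, we could manufacture temporal differentiation. To rival Kiel, though, we would need to miscall common alleles at several of the six loci. Every isolate gets the same chemistry, each locus keeps its dye, and our two reference strains should expose offsets. Because C. elegans mostly selfs, we also expect largely homozygous profiles that are easy to read through stutter. That makes a reversal unlikely.

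Our second risk is that high microsatellite diversity caps FST, even between populations sharing no alleles. To erase the contrast, we would need very high diversity within subpopulations, whereas ours are dominated by common lineages. Selfing does link the loci and reduce our independent information, so we should permute whole isolates, but it gives us no reason to expect the opposite ranking.

We should therefore expect Roxel early-versus-late FST to be clearly smaller than contemporary Roxel-versus-Kiel FST. For a rough illustration, if two random alleles differ with probability 0.50 within a subpopulation, 0.53 across Roxel periods and 0.85 across sites, we get about 0.06 in time and 0.41 in space. The temporal value may still be significant, but we would read the result as local persistence over a decade alongside much stronger differentiation between these two sites.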